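Ultracentrifugation is supposed to separate loaded vesicles from leftover fluorescent cargo before they are given to cells. In small preparations it can remove almost all the vesicle-associated signal too, probably through poor recovery of the vesicles. A functioning carrier then appears useless.

Lifting cultured mouse intestine out of its dish can mislead as well. Its fingerlike villi drop off overnight and stay in the medium, sometimes taking the entire measurable gene response with them. Though the mechanics differ, each procedure produces a negative result by leaving the evidence behind.

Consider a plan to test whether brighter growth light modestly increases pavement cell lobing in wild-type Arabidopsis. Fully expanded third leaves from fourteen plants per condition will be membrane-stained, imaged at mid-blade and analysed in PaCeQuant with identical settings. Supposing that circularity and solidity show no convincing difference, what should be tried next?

Here the recovery step is digital: a cell contributes only if it is segmented. PaCeQuant can underreport size and lobing, probably because large, deeply lobed cells are harder for it to detect. The strongest responders could therefore be lost like the vesicles or villi, making bright-light leaves resemble controls. Additional plants would inherit the bias, and because the discrepancy is nonlinear, a constant correction would fail.

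The next move is an independent sample, and unlike discarded medium, the images are still available. First overlay the outlines and count missed or split cells in each condition. Then have someone unaware of treatment trace every complete, in-focus cell meeting a diagonal across each field, for 60–100 cells per condition in each of two or three replicates. Estimate the light effect by both methods, treating plants as replicates. Where they conflict, use the semi-manual area, circularity and solidity.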